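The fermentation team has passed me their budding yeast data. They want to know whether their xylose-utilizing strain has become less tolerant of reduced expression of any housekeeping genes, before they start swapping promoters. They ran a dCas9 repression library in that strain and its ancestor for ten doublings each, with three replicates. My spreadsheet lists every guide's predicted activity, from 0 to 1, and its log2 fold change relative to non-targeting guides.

Where would a loss of tolerance show up? For a forgiving gene, it should appear across much of the activity range, and area between fitness curves will catch it. But some housekeeping genes may barely tolerate any repression even in the ancestor. Most of their guides will bottom out in both yeasts, leaving any extra sensitivity visible only among the feeblest. Area could make those promoters look unaffected by the engineering.

I will therefore fit sigmoids without pinning them to zero at the origin, and take engineered minus ancestor in two ways: averaged over all activities, and evaluated at activity zero. Both differences get 95% intervals from paired bootstrapping that includes replicates. Anything whose interval excludes zero on either measure becomes a candidate, with false discovery correction across all the tests. The team gets the combined list, labeled by score and sign, where negative means less tolerant.

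An intercept can hinge on one badly predicted guide, so I will look for agreement among several weak guides with adequate counts. If every guide bottoms out in both strains, I will write "unresolved."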